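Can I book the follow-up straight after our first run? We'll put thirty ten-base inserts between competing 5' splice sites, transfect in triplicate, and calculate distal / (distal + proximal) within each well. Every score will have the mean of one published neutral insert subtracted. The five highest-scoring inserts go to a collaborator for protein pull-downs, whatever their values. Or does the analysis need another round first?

Most people would worry about uneven transfection, but your within-well ratio largely takes care of that.

The more interesting feature is that one untested reference sets zero for everything. If a reference has activity of its own, treatments acting the same way are undervalued. That could well happen here, because published neutral inserts can contain intronic elements that suppress the intron-proximal site. Real suppressors would then score near zero and inert inserts below it.

For this to hurt, though, your decision must depend on where zero lies. You're taking the top five regardless. Subtracting the same number from thirty values leaves their order intact, however wrong that number is.

So book it. Keep your single control, average the triplicates, sort the scores and send the five inserts that give the most distal splicing.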